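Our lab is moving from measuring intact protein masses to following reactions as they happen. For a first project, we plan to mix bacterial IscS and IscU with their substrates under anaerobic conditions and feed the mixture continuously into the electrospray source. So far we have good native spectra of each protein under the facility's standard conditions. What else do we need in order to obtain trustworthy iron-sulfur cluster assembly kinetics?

Your enzyme has to work in the solution you spray, which mass measurements never required. Standard conditions usually mean ammonium acetate, and IscS builds clusters on IscU poorly in it. Prepare the reaction in oxygen-free 200 mM ammonium formate at pH 8.0.

Even this medium is partly inhibitory. Before interpreting any MS kinetics, record assembly anaerobically by circular dichroism in both formate and Tris/NaCl, keeping pH and reactant concentrations equal. The ratio of initial slopes estimates the slowdown, and the formate trace gives you the time course that your cluster-bound MS signal should follow.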